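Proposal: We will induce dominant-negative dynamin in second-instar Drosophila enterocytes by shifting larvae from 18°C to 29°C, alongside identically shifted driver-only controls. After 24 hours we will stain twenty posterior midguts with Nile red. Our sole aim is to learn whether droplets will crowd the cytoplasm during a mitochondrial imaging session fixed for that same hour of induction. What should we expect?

Review: Warming might itself alter fat storage, but your controls share the shift. More interesting is the single reading taken long after a trigger, which misses anything that has since subsided. Genes whose induction is at first held back by a protein synthesis inhibitor can likewise catch up, probably through stress signalling and lost feedback, and be misclassified as independent of new protein.

That trap requires using the late state to infer the early one. Dynamin-blocked guts are laden at 6 hours and lose much of the load by 24, possibly as uptake fails, so a study of export would need the earlier harvest. You only need to know how the cells look at 24 hours, and a vanished peak cannot change that.

Expect far fewer droplets than at the peak, though not necessarily fewer than in controls. Stain at 24 hours as proposed, and judge the crowding directly from those images.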